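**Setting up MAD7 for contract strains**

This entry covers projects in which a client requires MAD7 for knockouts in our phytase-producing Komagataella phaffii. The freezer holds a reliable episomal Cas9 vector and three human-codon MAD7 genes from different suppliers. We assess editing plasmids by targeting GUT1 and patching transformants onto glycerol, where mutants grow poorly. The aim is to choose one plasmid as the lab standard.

Give MAD7 a single C-terminal nuclear localization signal from K. phaffii Set7 in place of the vector's SV40 signal. Retaining SV40 can mean editing an occasional colony when you could edit most.

1. Clone all three genes with each signal. Coding sequence can shift efficiency severalfold, and the case for Set7 is narrow enough to need checking here.
2. Express guides from the developer's E. coli scaffold between ribozymes, since it may modestly outperform the yeast scaffold.
3. Try two or more 21-nucleotide spacers at PAMs starting with three thymines, because some guides fail and cytosine-initial sites rarely work.
4. Patch 40–70 random transformants per plasmid and log colony totals. Low yield may reflect toxicity.
5. Settle the signal before paying for host codon optimization, which can remove editing altogether.
6. Check the winner at project loci, since GUT1 can flatter it. At frequency p, picking ln(0.05)/ln(1−p) colonies gives a 95% chance of a mutant.
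7. Sequence before banking, because roughly a third of edits may stay in frame.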